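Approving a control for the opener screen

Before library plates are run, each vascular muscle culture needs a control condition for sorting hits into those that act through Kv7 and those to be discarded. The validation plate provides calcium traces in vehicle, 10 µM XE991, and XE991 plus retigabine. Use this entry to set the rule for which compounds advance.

The usual rule discards anything still active in XE991, which can throw away true openers. This dose only half blocks Kv7.5-containing channels, letting retigabine push their current beyond baseline, although Kv7.4 hardly rebounds.

1. Profile subunits by qPCR, because they determine blocker sensitivity.
2. Clamp cells in all three conditions, because calcium cannot reveal how much current survives.
3. Label hits off-target only if activity outlasts confirmed, nearly total block, since leftover channels can mediate it.
4. Recheck each new culture, because laboratories disagree about this rescue.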